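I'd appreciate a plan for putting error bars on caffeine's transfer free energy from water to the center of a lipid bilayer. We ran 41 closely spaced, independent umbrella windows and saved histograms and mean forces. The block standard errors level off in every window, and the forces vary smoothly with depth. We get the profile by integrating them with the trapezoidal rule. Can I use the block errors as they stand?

You can propagate them directly. Extra noise needs inferring when a Gaussian process learns its kernel from such data, since mismatch beyond sampling error can force its length scale down. Trapezoidal integration has no kernel or learned length scale, so that failure cannot occur.

Write ΔF = Σᵢaᵢgᵢ, where gᵢ is each window's free energy gradient. For even spacing h, aᵢ is h inside and h/2 at either end. With block errors sᵢ, report the standard error √(Σᵢaᵢ²sᵢ²). As a routine check on discretization, integrate again using every second window.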